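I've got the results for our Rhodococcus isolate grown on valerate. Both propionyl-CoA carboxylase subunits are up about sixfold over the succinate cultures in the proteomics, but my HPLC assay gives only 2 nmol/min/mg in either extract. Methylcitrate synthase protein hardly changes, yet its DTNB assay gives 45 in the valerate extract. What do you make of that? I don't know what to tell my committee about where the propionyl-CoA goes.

I'd tell them that methylcitrate is the leading candidate, but the route is unresolved. Sixfold induction with flat activity makes the carboxylase assay suspect, while an unchanged synthase can still carry flux. I'd check three things:

1. Spike methylmalonyl-CoA into the carboxylase reaction, since extracts can metabolize or hydrolyze it. If it survives, try fresh, desalted extract with fresh ATP and bicarbonate. If it disappears, shorten the incubation and check by GC-MS for free methylmalonate, which HPLC at 260 nm misses. If that appears, assay with carbon-13 bicarbonate, where rising labeled methylmalonate is qualitative evidence of activity.
2. Run the DTNB assay on both extracts without oxaloacetate, because propionyl-CoA hydrolysis could explain much of that 45.
3. Look for 2-methylcitrate and methylmalonyl-CoA by LC-MS, ideally after a pulse of carbon-13 propionate.

Both routes may operate, and knockouts would show which is needed. Meanwhile, check your existing proteomics for methylcitrate dehydratase, methylisocitrate lyase and methylmalonyl-CoA mutase.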